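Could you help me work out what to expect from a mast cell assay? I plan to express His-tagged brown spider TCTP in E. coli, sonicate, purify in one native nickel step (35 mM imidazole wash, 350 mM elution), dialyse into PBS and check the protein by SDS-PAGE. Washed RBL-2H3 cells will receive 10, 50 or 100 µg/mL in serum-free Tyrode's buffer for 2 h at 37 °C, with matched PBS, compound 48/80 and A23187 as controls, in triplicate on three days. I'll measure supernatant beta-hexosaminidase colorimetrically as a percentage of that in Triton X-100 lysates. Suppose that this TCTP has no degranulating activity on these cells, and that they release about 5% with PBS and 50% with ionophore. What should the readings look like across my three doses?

Your PBS control matches the buffer but lacks whatever accompanies TCTP off the nickel column, and those contaminants rise with dose. Endotoxin will almost certainly be among them. However, it is a poor trigger of acute degranulation in RBL-2H3 cells, especially without serum to supply LPS-binding protein and soluble CD14. Small bacterial stimulants and imidazole should largely disappear with thorough dialysis.

The other difference that wouldn't cancel is bacterial enzyme acting directly on your substrate. E. coli has an N-acetylglucosaminidase, NagZ, but it would have to survive the 35 mM imidazole wash and then work at the usual assay pH of about 4.5, far below its near-neutral optimum. It is unlikely to rival even a few percent of the cells' enzyme content, and a cell-free well containing 100 µg/mL protein would reveal it.

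You should expect a flat series, with about 5% release at 10, 50 and 100 µg/mL, indistinguishable from PBS, against about 50% with A23187. Compound 48/80 may give little release because RBL-2H3 cells often respond poorly to it, so rely on the ionophore to show that they can degranulate.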